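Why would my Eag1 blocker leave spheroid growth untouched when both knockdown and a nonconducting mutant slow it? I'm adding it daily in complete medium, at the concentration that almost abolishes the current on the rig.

Most likely, too little free blocker is reaching the channel. Serum proteins can bind most of a lipophilic drug, including Eag1 blockers such as astemizole, so a concentration that works in saline may do little in complete medium, even with daily dosing. Your mutant result suggests that conduction matters, which makes exposure the first thing to check.

On the rig, compare 1, 3, 10 and 30 times your current concentration in saline, complete medium after 15 minutes at 37°C and medium collected after a day on spheroids, with matching drug-free controls. Weak block at 15 minutes suggests binding or another rapid effect of the medium, so titrate up. You can also reduce serum as far as growth allows, but recheck block, since some blockers weaken even without serum. Loss only in spent medium suggests breakdown or depletion, so replace it more often.

If your usual dose blocks well in both media, suspect poor penetration. Try smaller spheroids and dose from seeding, which also better matches the timing of your genetic experiments. Inhibition in monolayers but not spheroids would support this explanation.

For the next growth assay, run that series with matched DMSO, reaching a dose that still blocks strongly in spent medium. Without that, unchanged growth is inconclusive. Include knockdown spheroids, since substantial further slowing there warns of off-target effects, including hERG block. If verified exposure still does nothing, try an unrelated blocker, rescue the knockdown and check whether the mutant lowers native channel levels, since both genetic results could reflect loss of the protein.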